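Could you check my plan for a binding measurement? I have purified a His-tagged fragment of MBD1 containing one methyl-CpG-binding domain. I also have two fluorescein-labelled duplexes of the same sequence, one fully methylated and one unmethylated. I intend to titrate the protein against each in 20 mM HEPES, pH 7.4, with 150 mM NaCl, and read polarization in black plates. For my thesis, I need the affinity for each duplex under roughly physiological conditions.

Your fragment has just one binding domain, so go ahead at 150 mM NaCl.

That salt concentration causes trouble with a GST fusion of three tandem MBD1 domains. The extra domains probably strengthen nonspecific electrostatic binding, and without competitor DNA the fusion shows essentially no methylation preference. Separating fully methylated from hemimethylated DNA with it calls for about 400 mM NaCl and 1.5 µM protein. Your protein lacks those extra domains, and single domains already show some preference at 150 mM. Raising the salt would weaken binding and take you away from the conditions you want to describe.

1. Prepare each duplex at 10 nM final concentration in your planned buffer.
2. Make a twofold protein dilution series from several micromolar down to the low nanomolar range. Keep the buffer identical across wells, allowing for salt carried in with the protein.
3. Set up replicates for both duplexes, along with probe-only wells and buffer blanks.
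4. Read after 15 minutes, then again later to confirm that the values have settled. Check that total fluorescence stays roughly constant across the series.
5. Fit each curve to signal = baseline + span × P/(Kd + P), where P is the protein concentration. If Kd is near the probe concentration, use the quadratic binding equation to allow for depletion.
6. Report both constants and the ratio Kd(unmethylated)/Kd(methylated), stating the buffer and temperature. If the unmethylated duplex barely binds, give a lower bound for its Kd.

Expect a smaller polarization change than a tandem fusion would give, so use enough replicates to define the plateau. Results with these proteins are mixed between labs, and your paired curves will show how much preference your own preparation has on this sequence.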